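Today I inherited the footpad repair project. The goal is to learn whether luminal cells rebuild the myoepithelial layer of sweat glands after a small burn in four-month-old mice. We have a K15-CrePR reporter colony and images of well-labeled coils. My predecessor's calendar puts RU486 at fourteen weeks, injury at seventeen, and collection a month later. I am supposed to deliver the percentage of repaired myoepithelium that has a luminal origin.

That percentage requires myoepithelium that starts unlabeled. Adult K15-CrePR induction marks both layers, even with two days of drug, so surviving myoepithelial cells and their daughters would pass for converted luminal cells.

I will move RU486 to daily treatment on postnatal days 5–9, at a piloted pup dose, and keep the injury at seventeen weeks. On day 22, I will take confocal stacks stained for K18 and p63 and calculate labeled myoepithelial cells over all labeled coil cells per mouse. Unless that is near zero, with luminal labeling clearly above vehicle, I will reduce the dose or validate a different driver.

The remaining animals get no further drug. At collection, I will score coil, duct and epidermis separately in injured paws, uninjured paws and equally injured vehicle controls from separately housed litters. Only myoepithelial labeling beyond baseline contamination and leak can count toward conversion.

Other groups' experience with early induction is mixed, so my pilot will also include adults with the same reporter, to check that age really changes specificity here.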